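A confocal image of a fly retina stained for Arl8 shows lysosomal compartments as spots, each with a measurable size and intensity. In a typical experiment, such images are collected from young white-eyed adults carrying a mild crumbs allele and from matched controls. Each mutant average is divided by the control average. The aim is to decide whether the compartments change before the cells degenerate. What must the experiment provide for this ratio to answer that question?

Begin with the cargo. Light drives rhodopsin turnover, which sends material toward lysosomes. This load probably explains why the defect requires light and vitamin A.

With little cargo, both genotypes should cope, and the ratio should approach one. Dimming to a few hundred lux to protect white eyes therefore risks hiding the defect. Under unbroken bright light, controls form clusters too, and the ratio again approaches one.

A useful exposure must consequently load the pathway while leaving controls orderly and mutants intact. For this allele, use twelve hours at 2,100–2,500 lux and twelve dark hours, at 25°C with dietary carotenoids. Sample after five days, well within the ten that this retina tolerates.

The argument supplies no minimum intensity, and failure in dim light remains an inference. Before interpreting the ratio, confirm that controls have Arl8 rows near their rhabdomere bases and that phalloidin shows intact mutant rhabdomeres.

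Both limits depend on genotype and readout. Some mutants degenerate under 1,200–2,000 lux cycles, while others show endolysosomal defects in room light, so each needs its own pilot.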